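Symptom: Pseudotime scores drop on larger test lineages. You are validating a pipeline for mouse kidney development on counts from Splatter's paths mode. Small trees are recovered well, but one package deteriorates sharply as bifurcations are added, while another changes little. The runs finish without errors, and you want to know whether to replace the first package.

Check the simulated trees first. Splatter can leave unrelated segments close together, increasingly so with more branching, and packages differ widely in their sensitivity to this. Calculate the share of nearest-neighbour edges linking branches without a common branchpoint, before and after embedding. Confirm this unvalidated indicator on plots coloured by true branch. Compare packages only at tree sizes where such edges are rare, reporting the others separately. Rerun with a differently designed simulator, screened likewise. Replace the package if it still falls behind on well-separated trees from both.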